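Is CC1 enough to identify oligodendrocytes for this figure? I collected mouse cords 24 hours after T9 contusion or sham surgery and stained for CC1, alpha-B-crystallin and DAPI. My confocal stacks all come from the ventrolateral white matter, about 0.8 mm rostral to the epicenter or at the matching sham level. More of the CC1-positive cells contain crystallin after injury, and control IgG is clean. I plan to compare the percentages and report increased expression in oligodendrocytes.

Yes, go ahead. CC1 becomes unreliable in grey matter near a fresh contusion, where neurons can turn positive by 24 hours and their proteins can be credited to oligodendrocytes. Your stacks are all from white matter, where CC1 remains usable after injury, so that concern calls for no extra markers here. Score overlap within individual cells, blind to group and with consistent thresholds. Then calculate one percentage per mouse and compare the groups. If the difference holds, report increased crystallin positivity in ventrolateral white matter oligodendrocytes.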